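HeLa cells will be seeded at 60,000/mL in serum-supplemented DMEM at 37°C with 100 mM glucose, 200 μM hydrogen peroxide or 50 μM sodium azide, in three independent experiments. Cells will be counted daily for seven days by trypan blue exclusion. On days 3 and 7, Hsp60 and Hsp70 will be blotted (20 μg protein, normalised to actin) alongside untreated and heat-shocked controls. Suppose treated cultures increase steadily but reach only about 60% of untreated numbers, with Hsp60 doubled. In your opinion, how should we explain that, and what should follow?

The best explanation is sublethal stress that slows proliferation and induces Hsp60, consistent with a mitochondrial stress response. The next step is to measure mitochondrial membrane potential, oxygen consumption and reactive oxygen species, with a mannitol control to separate glucose's metabolic and osmotic effects.

Necrosis could also lower the counts, but sustained killing should appear as many blue cells in the daily samples, and heavy early killing as a drop or stall. These cultures increase steadily. The doses also fit survival: 50 μM azide only partly inhibits respiration, HeLa cells tolerate the added osmolarity, and peroxide, the likeliest to kill some cells initially, is cleared within hours. Reaching 60% of control requires only about three quarters of a doubling to be lost over the week, which modest slowing readily explains. Lysis would not itself double Hsp60 relative to actin either, since that reflects a response in living cells.

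The Hsp70 blots will show whether the response is mainly mitochondrial or includes the general cytosolic response seen after heat shock.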